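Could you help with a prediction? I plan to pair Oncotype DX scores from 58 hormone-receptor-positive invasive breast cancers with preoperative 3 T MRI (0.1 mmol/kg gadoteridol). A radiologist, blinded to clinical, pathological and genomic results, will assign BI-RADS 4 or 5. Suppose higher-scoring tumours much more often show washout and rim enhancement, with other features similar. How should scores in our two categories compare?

I start with what BI-RADS was built for, which is estimating whether an undiagnosed lesion is malignant. It relies on lesions varying in how suspicious they look, with category 5 meaning at least a 95% likelihood of cancer. Here every lesion is a cancer, so I wonder whether nearly all will land in category 5, leaving little to compare. That would matter if only a handful were called 4. However, hormone-receptor-positive cancers vary considerably in appearance, and the reader is blinded to pathology, so I expect a usable split. Spiculation, which often accompanies lower-grade tumours, could in principle push low scorers into category 5, but you have stipulated that the other features are similar.

I also wonder how much depends on this particular radiologist, since the boundary between 4 and 5 is a judgement. Another reader would move some borderline cases and change the size of the gap. To erase or reverse it, though, a reader would have to largely ignore washout and rim enhancement or treat them as reassuring. Both are standard suspicious findings, readily seen at 3 T with this contrast dose, so that seems unlikely.

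I therefore expect higher Oncotype DX scores, on average, in BI-RADS 5 than in BI-RADS 4, because the features enriched in high-scoring tumours are ones that raise suspicion. The distributions will probably overlap substantially, and with 58 cancers the precision will depend on the size of the smaller category.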